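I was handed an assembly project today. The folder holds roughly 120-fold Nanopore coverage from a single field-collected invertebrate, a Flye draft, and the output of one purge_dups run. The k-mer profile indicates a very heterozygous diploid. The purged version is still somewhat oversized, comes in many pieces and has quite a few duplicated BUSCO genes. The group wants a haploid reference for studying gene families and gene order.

If I just tidied this up and sent it back, they could count alleles as extra family members and lose gene order at every break. The haplotypes probably split the graph, and deleting more contigs will not reconnect it. I need to take out the reads behind the second copies and assemble again. I can afford that, because about 60-fold would remain at those loci and nobody needs both haplotypes.

First I'll write down size, contig N50, and complete and duplicated BUSCO percentages for both existing versions. Then I'll get the haplotigs, the redundant allelic contigs, from purge_dups.

Next I'll align the current reads with LAST and last-split. The target must still contain the haplotigs, or their reads would land on the other allele and survive. Reads assigned to haplotigs go, while all others stay, even unaligned ones. I'll drop a split read if most of its aligned bases lie in haplotigs, which seems sensible but is untested.

Now comes the step that matters most: I'll run Flye from scratch on the survivors. Then I'll measure, flag, filter and rebuild again, keeping each assembly, until purge_dups finds no haplotigs. I must read the coverage histogram and adjust the cutoffs on every pass, since legitimate sequence will now appear at half depth.

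Where I stop isn't necessarily what I deliver. I'll tabulate all passes and take the best compromise between contiguity and duplication, ruling out any appreciable loss of completeness. My yardsticks are the draft and close relatives under identical BUSCO settings.

After polishing, I'll map the unfiltered reads back. I expect mostly full depth, apart from hemizygous sex-specific regions and alleles too divergent to align. I'll tell the group that the sequence mixes both haplotypes. The evidence for this approach is slim, so it has to beat the once-purged draft before I hand it over.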